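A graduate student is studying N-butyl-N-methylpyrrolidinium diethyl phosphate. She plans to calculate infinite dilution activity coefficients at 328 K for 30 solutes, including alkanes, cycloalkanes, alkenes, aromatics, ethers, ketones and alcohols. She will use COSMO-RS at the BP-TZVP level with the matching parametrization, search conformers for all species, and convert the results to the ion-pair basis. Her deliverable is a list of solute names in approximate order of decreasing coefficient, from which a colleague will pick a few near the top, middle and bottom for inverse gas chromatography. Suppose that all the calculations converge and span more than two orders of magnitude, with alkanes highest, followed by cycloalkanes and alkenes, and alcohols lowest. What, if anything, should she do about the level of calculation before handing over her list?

The useful comparison is between the likely error of the calculation and the differences the colleague needs to see. A range of more than two orders of magnitude covers at least 4.6 units in the natural logarithm of the activity coefficient. The top and middle of that range are therefore over two units apart, as are the middle and bottom. Neighbors among 30 solutes, by contrast, may be only about 0.15 units apart. If COSMO-RS errs by several tenths of a unit, or occasionally a whole one, we should expect some neighbors to swap, but few solutes to move from one broad region to another. An approximate list can tolerate that.

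Could a systematic error do more harm? Diethyl phosphate is a strong hydrogen bond acceptor, and the model may misjudge how tightly it holds alcohols. Yet the alcohols are already at the bottom, and an error would have to be very large to lift them out of that region. The predicted order also makes physical sense. Alkanes disrupt ionic interactions and gain little in return, cycloalkanes and alkenes are accommodated somewhat better, and alcohols gain a strong bond to the anion. Aromatics, ethers and ketones may be shuffled among themselves, but the colleague will still obtain a useful spread.

The mole fraction convention is another familiar trap, since treating the ions separately or as a pair changes the coefficients by a factor of two. She has made that conversion, and a factor common to every solute could not change their order anyway. Her conformer search addresses the risk of an unrepresentative geometry, and her parametrization matches the quantum chemical level.

A higher level, such as TZVPD-FINE, might improve individual values, although that is not guaranteed for this liquid. It would most likely rearrange close neighbors, and either member of such a pair would serve the colleague equally well. She is supplying only names, and the chromatography will provide the actual coefficients.

We can be confident that BP-TZVP is adequate for this purpose. She should keep the level of calculation as it is and hand over the list.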